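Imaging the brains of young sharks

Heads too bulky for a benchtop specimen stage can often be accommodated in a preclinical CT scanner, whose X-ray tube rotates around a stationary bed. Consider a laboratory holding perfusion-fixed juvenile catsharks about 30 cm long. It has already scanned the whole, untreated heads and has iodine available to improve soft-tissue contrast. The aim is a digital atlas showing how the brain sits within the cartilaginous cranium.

A CT image is calculated from the attenuation of X-rays passing through the specimen. Any tube, rotating or stationary, emits a range of energies, and dense objects preferentially remove the lower ones. Iodine-soaked lenses are such objects. The hardened beam leaving them is more penetrating than reconstruction assumes, so streaks and dark bands can cross the neighbouring brain. Simply immersing the whole head therefore risks a local error that neither shows in untreated scans nor yields to air and water calibration.

**Extract both lenses before staining.** Working on a moist head, nick each eye at the junction of cornea and sclera. Divide the suspensory ligament and accommodatory muscle, and ease the lens out without traction. The eye cups stay in position, sparing the optic nerves, and the cranium stays shut.

**Stain with regular renewal.** Use 300 mL of 1% iodine and 2% potassium iodide (w/v) in water, stirred at room temperature. Renew it every two days, provisionally for ten days. Larger or armoured heads require separate penetration trials.

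**Establish the endpoint.** At each renewal, image a pilot head, air and water under unchanged settings. Express grey values as HU = 1000 × (g − g_water)/(g_water − g_air), align the images with the baseline, and look for orbital streaking. Take ventricle-free profiles through the olfactory bulbs, telencephalon, cerebellum and medulla. Staining is sufficient when the slowest region has steep edges, differs strongly from the surrounding cavity, and shows an interquartile range that has begun to fall. A sagging profile centre may reflect incomplete penetration or myelination.

**Record shrinkage.** Calculate 100 × (initial width − final width)/initial width for each region, since unbuffered stain may reduce widths by around a sixth.

The bias from stained lenses has been observed only in pilot work and has not been quantified. Where specimens must remain undissected, retain the lenses, examine slices between the eyes, and treat values there cautiously.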